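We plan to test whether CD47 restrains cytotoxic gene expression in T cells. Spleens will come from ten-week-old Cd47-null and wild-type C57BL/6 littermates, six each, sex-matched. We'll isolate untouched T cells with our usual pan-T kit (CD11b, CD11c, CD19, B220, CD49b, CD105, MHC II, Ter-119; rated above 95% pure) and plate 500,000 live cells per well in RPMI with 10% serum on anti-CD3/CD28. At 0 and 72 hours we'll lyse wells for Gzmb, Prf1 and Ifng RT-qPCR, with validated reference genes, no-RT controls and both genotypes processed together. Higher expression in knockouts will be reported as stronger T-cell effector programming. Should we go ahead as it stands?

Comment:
Our claim needs a difference in bulk RNA to mean a difference within T cells, so we should think about what else could produce it. Littermates, sex matching and joint processing take care of background and batch. Cd47-null cells are vulnerable to macrophages when transferred into wild-type hosts, but we culture the genotypes separately with myeloid cells depleted, so selective clearance is implausible. Activation can shift housekeeping transcripts, but our references are validated.

What comes through the kit is less reassuring. Its removal of NK cells relies mainly on CD49b, with some help from CD11b, and it contains no NK1.1. Immature NK cells and ILC1-like cells with little of either marker can therefore land in our untouched fraction. The purity rating describes ordinary spleens, whereas our knockout lacks CD47 in every lineage, and CD47 influences NK homeostasis and maturation. We cannot assume that the leftover cells will be equally numerous in both genotypes.

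Would a few percent matter? For these genes it could. Resting T cells from young mice are mostly naive and express very little Gzmb, Prf1 or Ifng, while NK-lineage cells can carry those transcripts without stimulation. A modest excess in knockout preparations could produce a severalfold difference at time zero, in exactly the direction we hope for. By 72 hours activated T cells should dominate the RNA, but early cytokines from contaminants could have influenced them. None of our PCR controls identifies which cells supplied the message, and a shifted CD8 fraction would be similarly invisible.

We should change the isolation before using these mice. We'll follow the kit with a sort for live, NK1.1-negative cells bearing CD4 or CD8β, leaving CD3 unbound, and plate the two subsets at the same ratio for every animal. Unequal carryover is a risk we haven't demonstrated, but we can be quite sure the present design couldn't distinguish it from stronger effector programming. The stimulation and qPCR can then run as planned.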